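Anyone ordering a fluorescent guide RNA would naturally assume that the dye can go on either end. For Cas13 imaging in zebrafish embryos, though, a dye that improves labelling at the targeting end can wipe it out at the end the protein holds, probably by interfering with folding or recognition. So a modest chemical change can matter greatly where molecules meet.

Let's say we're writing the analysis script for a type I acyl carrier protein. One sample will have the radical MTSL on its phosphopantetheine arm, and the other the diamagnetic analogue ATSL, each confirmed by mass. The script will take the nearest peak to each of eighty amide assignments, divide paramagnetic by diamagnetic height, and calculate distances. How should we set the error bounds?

Look at what we're dividing. The samples differ chemically at a spot that is free to touch things, and changing such a spot can change what it binds. Our arm's tip is like the held end of that guide, and the acetyl group is our dye, although here it probably makes the arm stick. If a reference peak becomes two, the script takes just one. The ratio roughly doubles, the distance comes out long, and bounds based on noise give no warning.

And ATSL can do that. It can restrain the arm in two long-lived states, doubling precisely the peaks you most want, while the mass spectrometer reports one species. The evidence is from one protein, but I'd fix the reference before setting any bounds. We can't switch ends, so we reduce the MTSL sample itself. Take all your paramagnetic data, add fivefold excess ascorbic acid, and allow two hours at 25 °C. Check the pH, check for single, fully recovered peaks, and record again. Then propagate the noise from that pair of spectra.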